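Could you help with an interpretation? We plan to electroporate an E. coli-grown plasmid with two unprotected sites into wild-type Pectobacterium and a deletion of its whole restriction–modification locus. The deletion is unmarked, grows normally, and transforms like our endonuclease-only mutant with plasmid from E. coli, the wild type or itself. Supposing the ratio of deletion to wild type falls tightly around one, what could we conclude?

An unchanged outcome after a knockout can mean that something else has taken over the job. With these systems, removing the methyltransferase can release a nuclease that cuts methylated DNA, so the mutant loses one barrier and gains another.

For that to hide restriction, your deletion would have to accept methylated plasmid less readily than a strain that lacks the endonuclease but keeps the methyltransferase. You say that the two behave alike across all three DNA sources, which is just the condition under which a whole-locus comparison is adequate.

Go ahead as planned, calculating the interval from log-transformed transformants per microgram. If it is narrow and centred near one, conclude that the system restricts this plasmid little under your conditions.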